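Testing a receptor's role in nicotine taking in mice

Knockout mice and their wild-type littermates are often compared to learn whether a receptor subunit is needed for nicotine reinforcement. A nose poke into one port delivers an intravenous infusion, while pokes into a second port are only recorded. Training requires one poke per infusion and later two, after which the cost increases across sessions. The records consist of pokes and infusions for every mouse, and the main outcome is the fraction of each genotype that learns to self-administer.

A mutation that merely delays port discrimination can appear to prevent reinforcement if all mice failing training are discarded. At low cost, poking both ports may deliver enough nicotine, so mice with substantial intake need testing at higher costs.

Define substantial intake using concurrent saline mice of each genotype, given identical cues and schedules. A fixed cutoff ignores differences in drug-free poking. Over rolling three-session windows, infusions must average above the controls' upper 95% confidence bound, mean + t × SD/√n, for n controls and n − 1 degrees of freedom.

Move every mouse above this bound with a working catheter into escalation. Those already averaging two active pokes per inactive poke have acquired. Those first reaching that ratio within a predetermined escalation window are late acquirers and join the demand analysis, even if rising cost lowers their intake. Low takers and mice that never discriminate are non-acquirers.

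Give each genotype's fraction after each training stage and again with late acquirers added. This approach rests on limited rat evidence, so check how often saline mice satisfy both criteria and whether late acquirers change the demand estimates.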